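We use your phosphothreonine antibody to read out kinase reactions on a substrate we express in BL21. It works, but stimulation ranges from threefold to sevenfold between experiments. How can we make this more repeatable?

The likeliest source is the number you divide by. Your control band may be barely above background, and with a signal of 100, a control drifting from 14 to 33 gives your entire range. Check your existing blots to see which band varies more.

1. If it is the control, stop reporting fold change over it. Subtract the no-kinase signal and express results as a percentage of a reference run on every gel. Make that reference from one large, fully phosphorylated batch, frozen in single-use aliquots. If the control changes with the substrate prep, blot the untreated preps side by side. Protein from BL21 can already carry phosphothreonine from the host's own kinases, so stick to one prep and measure its baseline on every gel.
2. If it is the stimulated band, check detection first. Run a twofold dilution series of the reference, stay within its linear range, and normalise to total substrate. Fluorescent detection helps, as do 5% BSA in TBST and fresh antibody dilutions.
3. If detection is linear, look at the reaction. Use single-use kinase and ATP aliquots, one substrate batch, a master mix and a heat block. Choose a time on the rising part of a 2 to 30 minute course, and stop with SDS sample buffer.

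To separate blot variation from reaction variation, run one pair of samples on two blots alongside three independently prepared pairs. If you need finer precision than blots allow, measure the phosphorylated fraction by Phos-tag or use radiolabelled ATP.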